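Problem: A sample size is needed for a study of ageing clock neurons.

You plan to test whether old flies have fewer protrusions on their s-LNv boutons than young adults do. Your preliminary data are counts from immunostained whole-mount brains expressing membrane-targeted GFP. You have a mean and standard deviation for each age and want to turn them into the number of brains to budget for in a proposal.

Collect new preliminary counts from unfixed brains before calculating anything. These boutons bear many fine filopodia in life, and fixation loses them even though the tissue keeps its shape. Your present means and variances describe only what survived, and adding more stained brains cannot restore a difference that processing erased.

1. Use one reporter, copy number and temperature for both ages. Membrane reporters and temperature may affect terminal remodelling in their own right.
2. Dissect young and old flies alternately in saline, within a narrow circadian window, over several days if necessary.
3. Attach each brain to poly-lysine-coated glass and image its native GFP in saline at once, using low laser power.
4. Allow about 15 minutes per brain from dissection. This limit is provisional, so shorten it if repeated stacks show earlier swelling, beading or sustained changes in counts.
5. Count filopodia per bouton without knowing the age.

Base the power calculation on the standard deviation between these brains and the smallest difference you care about. Budget microscope time for handling them singly.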